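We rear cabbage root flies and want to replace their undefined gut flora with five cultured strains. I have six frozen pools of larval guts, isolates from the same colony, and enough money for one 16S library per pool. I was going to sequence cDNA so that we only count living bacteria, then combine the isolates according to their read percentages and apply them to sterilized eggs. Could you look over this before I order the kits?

Reads from cDNA come from ribosomes, and ribosomes per cell vary with taxon and growth state. You will be mixing cells, so those percentages can oversupply the dominant strain or put a different strain first. With the wrong ratios, even the right five strains can give lower survival than no bacteria.

Spend your budget on DNA instead.

1. Extract each pool with a bead-beating soil kit and sequence V3–V4.
2. Match isolates to the dominant genera. Divide each genus's mean abundance by the total for those chosen. Add members if this pushes the leader far above its surveyed range.
3. Bring separate cultures to equal viable density in nutrient-free buffer and combine volumes in those shares. Base the total dose on plate counts of the feeding substrate.
4. Compare survival and weight with germ-free and natural-community larvae in replicate dishes, and culture survivors' guts.

Evidence for this default is limited and labs' results are mixed, so that comparison is your check. If larvae do badly, reduce the leading strain before replacing any.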